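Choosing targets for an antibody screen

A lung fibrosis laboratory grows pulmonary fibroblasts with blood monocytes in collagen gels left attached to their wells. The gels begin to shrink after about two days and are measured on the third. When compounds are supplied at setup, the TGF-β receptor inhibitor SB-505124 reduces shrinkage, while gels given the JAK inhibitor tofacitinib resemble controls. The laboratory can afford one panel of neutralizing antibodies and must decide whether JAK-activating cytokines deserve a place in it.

Before excluding these cytokines, repeat the JAK test with the drug withheld for the first day. Tofacitinib given only at setup can leave contraction intact even when the same dose at 24 h largely prevents it. TGF-β receptor inhibition can behave the opposite way, so dosing everything at setup could remove a required pathway from the screen.

1. Cast drug-free 250 µL gels in 48-well plates, with about 200,000 fibroblasts and one million monocytes each. After 1 h at 37°C, add 750 µL medium without detaching them. Call this 0 h.
2. For each monocyte donor, allocate triplicates to vehicle, early and delayed treatment. Include fibroblast-only gels, which should not contract, and co-cultures given 5 µM SB-505124 at 0 h as an inhibition control.
3. At 0 h, add 10 µL of 100 µM tofacitinib to the early wells, giving about 1 µM across gel and medium. Give the other two arms matched vehicle.
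4. At 24 h, confirm that vehicle gels have not begun contracting. Dose the delayed wells and give the others vehicle. Keep the existing medium, which holds the secreted factors.
5. Scan daily. At 72 h, calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area. Compare paired donor means, taking delayed treatment against vehicle as the primary test.

If delayed treatment inhibits contraction, keep JAK-activating cytokines in the panel and vary the antibody addition times too. If it fails, verify phospho-STAT3 suppression in parallel gels before accepting the result.

Why early dosing fails is unknown, so repeated dosing from setup may not replace the delayed arm. An extra arm treated at both times helps separate fading activity from an effect of early exposure. The evidence for 24 h is limited, and neighboring times are worth checking with your own cells.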